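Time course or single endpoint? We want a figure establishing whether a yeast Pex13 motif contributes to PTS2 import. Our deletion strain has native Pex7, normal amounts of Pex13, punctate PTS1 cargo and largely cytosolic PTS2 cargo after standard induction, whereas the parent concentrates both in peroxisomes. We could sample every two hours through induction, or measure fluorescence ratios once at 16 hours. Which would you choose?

Best answer: Many would first suspect broken peroxisomes, but the punctate PTS1 cargo argues against a general failure. A single late reading with a full supply of carrier does resemble a known trap, in which excess capacity holds output steady while the process deteriorates. Native Pex7 can hide a transport defect in this way. A normal-looking mutant therefore needs retesting with less Pex7, and a check for stranded carrier.

That error, however, requires the mutant to look normal, and yours leaves most of its PTS2 cargo in the cytosol. Whatever reserve it has is already insufficient, and a reserve can only shrink the apparent defect.

Take the single endpoint. Induce mutant and parent side by side for 16 hours, measure organelle-to-cytosol ratios for both cargoes in independent cultures, and report the PTS2 defect at native expression. You have no need to deplete Pex7.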